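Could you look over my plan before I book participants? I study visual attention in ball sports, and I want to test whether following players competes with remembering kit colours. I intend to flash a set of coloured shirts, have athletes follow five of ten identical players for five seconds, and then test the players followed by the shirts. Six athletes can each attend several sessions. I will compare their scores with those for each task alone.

Change the trial order before you book anyone. Your plan encloses tracking within the memory delay, where athletes may favour the players at the shirts' expense. Tracking can then appear untouched despite real competition, and testing it first will not protect you.

1. **Give the tasks one onset.** Display the shirt colours and rings on the five target players together for about 1.2 seconds.
2. **Run them for the same period.** Remove the rings and leave the shirts white and stationary while the players move. Keep all objects at least 2.5 degrees apart.
3. **Probe them at one moment.** Freeze play and ring one player, a target half the time. Simultaneously restore the shirts, one in a new colour half the time.
4. **Reveal the question last.** Choose players or shirts at random and take only that answer, since one response can disrupt another.
5. **Match the baselines.** Use identical displays in single-task blocks, saying which set to ignore.
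6. **Calibrate each athlete beforehand.** Adjust player speed and shirt number using about 50 widely spaced trials and 50 near threshold per task. Aim for 70% correct, which practice should lift to about 75%. Spare capacity can conceal costs.
7. **Collect enough answers.** Get roughly 250 per task under each load, single and dual, or about 1,000 per athlete.
8. **Analyse people separately.** Fit a logistic regression with task, load and their interaction. Each cost is logit(single) − logit(dual), with logit(p) = ln[p/(1−p)]. A cost of 0.6 turns 75% into 62%.

Confirm that baselines stayed below ceiling and that each athlete's effects point the same way as the group's. This matters because the approach rests on small samples. If just one task declines, examine timing and priority before claiming independence. If both decline, you have shown competition, although it might arise during encoding.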